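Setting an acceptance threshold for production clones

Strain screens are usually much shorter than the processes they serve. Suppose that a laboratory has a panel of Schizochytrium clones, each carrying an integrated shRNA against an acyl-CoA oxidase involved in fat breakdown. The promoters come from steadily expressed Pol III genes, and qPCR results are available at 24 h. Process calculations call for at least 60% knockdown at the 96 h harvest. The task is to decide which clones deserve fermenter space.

The screening threshold must sit well above the process requirement. In Schizochytrium, shRNA repression erodes during cultivation even when the promoter's native transcript is constant. A clone that just reaches 60% on the first day will therefore probably fall short at harvest. Consistency over serial passages offers no assurance, because it is assessed at a fixed culture age.

Begin by establishing whether the host has a native or engineered RNA-dependent RNA polymerase (RdRP). This enzyme amplifies silencing, and its absence is a plausible, though unproven, reason for the erosion. Without it, allow for a loss.

Where resources permit, determine the loss directly. Assay three independent transformants per construct at about 24, 60 and 96 h, and calculate

K(t) = 1 − R_shRNA(t)/R_parent(t),

where R is normalised target transcript abundance.

With screening data alone, use

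K(96) ≈ K(24) − 0.20.

This treats the approximately 20% benefit of an added RdRP as percentage points and equates it with the loss. Treating the benefit as relative gives K(96) ≈ K(24)/1.2, which also keeps weak knockdowns from turning negative. A 60% harvest requirement thus implies an early threshold of about 72–80%.

Report these values as estimates, and examine a subjective range of losses from 5 to 35 points. A clone screening at 85% could finish between 50% and 80%. Because that interval straddles the requirement, its final acceptance needs a late measurement. Any accompanying flux model should likewise allow oxidase capacity to return over time.

If no clone qualifies, test the same construct with and without an added RdRP across the full process. Vary promoter strength together with target position, expecting the former to offer more range, and compare candidates in the production phase.

The decline is more certain than its magnitude. The allowance is inferred indirectly from one host strain, and some constructs lose little. Other species, RdRP-bearing hosts and CRISPR interference require their own time courses.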